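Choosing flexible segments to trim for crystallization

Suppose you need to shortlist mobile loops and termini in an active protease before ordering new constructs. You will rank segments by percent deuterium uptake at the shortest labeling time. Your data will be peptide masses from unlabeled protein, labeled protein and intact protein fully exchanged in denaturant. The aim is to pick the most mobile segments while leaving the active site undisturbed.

1. Make the fully exchanged sample with an active-site inhibitor and, separately, with solvent only. Ranking segments requires each peptide's own back-exchange correction, so a gap in a lone control could drop your best candidate. Human prolyl oligopeptidase loses certain peptides in near-neutral 6 M guanidine. This is sparsely documented, and other enzymes and denaturants need checking.
2. Try the inhibitor before the denaturant. Judge its dose by peptide recovery, because its effectiveness there isn't established.
3. Include reductant, and match the samples' deuterium fraction, quench and analysis, so that the masses are comparable.
4. Compare both tubes with the unlabeled run. Losses containing the enzyme's target residues fit self-cleavage without proving it.
5. Use the solvent tube if nothing is lost. Otherwise, use the inhibited tube for restored peptides and the solvent tube for any surviving catalytic peptide, which a covalent inhibitor may conceal.
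6. Rank by 100 × (labeled mass − unlabeled mass)/(fully exchanged mass − unlabeled mass). If both tubes lack a peptide, revisit inhibition and preparation, and list its uncorrected uptake outside the ranking.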